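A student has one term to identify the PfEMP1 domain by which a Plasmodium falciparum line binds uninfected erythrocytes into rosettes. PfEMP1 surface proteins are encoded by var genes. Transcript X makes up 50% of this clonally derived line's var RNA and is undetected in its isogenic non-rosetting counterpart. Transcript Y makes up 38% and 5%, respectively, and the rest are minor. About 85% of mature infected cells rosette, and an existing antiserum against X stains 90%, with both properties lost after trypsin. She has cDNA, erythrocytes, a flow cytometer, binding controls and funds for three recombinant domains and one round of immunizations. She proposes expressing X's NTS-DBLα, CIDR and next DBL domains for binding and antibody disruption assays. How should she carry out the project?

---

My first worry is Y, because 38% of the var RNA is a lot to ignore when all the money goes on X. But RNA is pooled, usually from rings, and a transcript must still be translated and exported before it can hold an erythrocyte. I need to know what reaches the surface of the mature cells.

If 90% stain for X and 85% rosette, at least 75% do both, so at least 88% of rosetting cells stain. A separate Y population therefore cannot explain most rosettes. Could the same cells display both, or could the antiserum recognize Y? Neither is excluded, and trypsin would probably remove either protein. So where does Y's RNA come from? Under the usual rule of one PfEMP1 per cell, it would come from the unstained tenth, whose cells would each need about seven times as much var RNA as the rest. That is possible, as is poor translation, but the mismatch makes co-display or cross-reaction a real risk. In either case, the staining cannot tell me which protein holds the erythrocyte.

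Does X's absence from the non-rosetting line decide it? Selecting cells for rosetting would enrich a passenger along with the adhesin. Y is itself enriched nearly eightfold, and its 5% share in the counterpart could represent too few cells to give noticeable rosetting. The numbers do not prove co-display, but they leave both candidates standing, and she cannot immunize twice.

NTS-DBLα is the usual erythrocyte-binding region, so X's downstream DBL is the construct to give up. She should express NTS-DBLα from both X and Y now, with X's CIDR as the third protein. She should measure erythrocyte binding by flow cytometry alongside her controls, immunize with each protein separately, and compare rosette disruption against preimmune IgG. Before interpreting disruption, she should check each antibody for cross-reaction with the other variant. The domain to name is the one that binds erythrocytes and raises antibodies that both stain infected cells and break rosettes.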